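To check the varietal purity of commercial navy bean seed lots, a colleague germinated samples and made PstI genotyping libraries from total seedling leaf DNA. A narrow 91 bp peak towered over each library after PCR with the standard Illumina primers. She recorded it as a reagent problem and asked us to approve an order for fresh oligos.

Fresh oligos are unlikely to help. In common bean, this dimer-sized product probably comes from mitochondrial DNA, to which the primers appear to anneal partially. She should wash ground leaf in buffer containing 0.5% Triton X-100 to release organelle DNA, pellet the nuclei at 200 g for 10 minutes and extract from that pellet. She should then use two-step PCR, annealing and extending at 72°C with sufficiently long primers. The peak should recede before any size selection. Reagents become the suspect if water or lambda DNA also yields it.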